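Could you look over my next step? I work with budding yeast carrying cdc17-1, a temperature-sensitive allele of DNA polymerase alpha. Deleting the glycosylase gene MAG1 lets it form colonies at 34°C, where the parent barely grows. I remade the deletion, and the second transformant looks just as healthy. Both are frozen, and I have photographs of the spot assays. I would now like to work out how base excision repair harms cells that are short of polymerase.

First find out whether they are still short of it. Replication mutants can generate suppressors that restore an unstable protein, and both transformants faced the same selection for them.

Grow the wild type, cdc17-1 and both scored transformants at 25°C, then shift them to restrictive temperature until the parent's polymerase is depleted. Immunoblot for it with a loading control. If the doubles retain more than the parent, report rescue associated with restored protein and withhold the repair claim. If levels match, check that rescue follows the deletion in a backcross and disappears when MAG1 is returned.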